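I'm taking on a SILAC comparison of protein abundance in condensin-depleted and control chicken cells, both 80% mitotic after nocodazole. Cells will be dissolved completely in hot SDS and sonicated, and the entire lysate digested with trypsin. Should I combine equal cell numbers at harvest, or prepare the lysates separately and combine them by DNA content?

Cell-cycle differences are the obvious worry, but the mitotic indices match. Early mixing also assumes that neither sample leaves more behind, as happens when harvesting only a gel dome misses the tumour organoids growing outside it. In chromosome isolations that assumption fails: about half the condensin-depleted chromosomes go missing, probably through fragility, so samples must be purified apart and matched by DNA before H4 normalization.

That bias needs a step that keeps sturdy chromosomes and rejects damaged ones. I have none. Everything dissolves and goes into the digest, so a broken chromosome contributes as much protein as an intact one.

I'll combine equal cell numbers at harvest and let both populations share all the later handling.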